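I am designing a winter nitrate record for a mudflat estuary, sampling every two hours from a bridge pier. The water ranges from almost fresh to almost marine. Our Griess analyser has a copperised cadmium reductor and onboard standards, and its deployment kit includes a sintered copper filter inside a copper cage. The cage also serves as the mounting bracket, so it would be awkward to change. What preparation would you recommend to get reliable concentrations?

Your analyser will calculate nitrate by comparing the dye formed from estuary water with the dye formed from its standards. Only the estuary water crosses the intake, so any signal loss caused there goes straight into the record.

A copper filter causes just such a loss, from about a fifth to most of the signal, while preserving a believable tidal trace. Clean standards pumped through it can still read correctly, and the copper coating on your reductor says nothing about the safety of copper upstream. The field effect is established for filter assemblies in one estuarine system. Your cage is an open question, so it needs its own test.

1. Replace the sintered filter with a 0.45 µm polyethersulfone filter in a plastic holder. Leave the reductor as it is.
2. Collect water beside the pier at high and low tide, and test each batch promptly. Do not substitute a mixture of river water and standard seawater, which can hide the effect.
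3. Have a portion of each batch analysed independently, without copper exposure.
4. Run triplicates through the plastic intake, then with the cage fitted, then through plastic alone again. Reproduce the standing times of your two-hour cycle.
5. Confirm that the first plastic result matches the independent value. If it does not, service the analyser before judging the cage.
6. If the cage lowers readings by more than the scatter among replicates, take it off and verify nitrate recovery again.
7. If all results match, use the cage provisionally, and compare the winter record with independently analysed bottles filled well clear of it.

Try routine filter swaps to make up for the lost antifouling action, and adjust the interval to what you find. Flag any older records made with this kit, as the bias is too variable for a fixed correction. If you cannot fit in the test before winter, make a plastic bracket and leave the cage ashore.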